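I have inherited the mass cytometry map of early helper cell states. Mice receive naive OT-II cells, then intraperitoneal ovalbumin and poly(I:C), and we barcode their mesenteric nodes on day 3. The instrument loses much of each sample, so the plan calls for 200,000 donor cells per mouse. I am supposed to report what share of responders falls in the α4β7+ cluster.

That share depends on my input, whichever instrument reads it. I would have guessed that crowding suppresses α4β7, but 50,000–200,000 precursors push the day 3 fraction above what 5,000 give. The doses agree by day 5, and neither CXCR5 frequency nor relative egress detectably shifts. I will barcode nodes from all three doses on both days, pooling sparse samples into independent replicates if necessary. Subtracting the low-dose percentage from each higher one, with confidence intervals, will tell me how much of the cluster I created by transferring extra cells.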